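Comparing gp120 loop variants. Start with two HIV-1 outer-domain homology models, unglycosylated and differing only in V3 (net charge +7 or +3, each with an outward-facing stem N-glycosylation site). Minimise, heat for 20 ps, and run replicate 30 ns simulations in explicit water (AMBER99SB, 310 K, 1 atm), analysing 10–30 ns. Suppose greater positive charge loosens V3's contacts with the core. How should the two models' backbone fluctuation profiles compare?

Let's imagine that temperature, density and core RMSD all look fine and the replicates agree, yet our comparison proves wrong. Which step could those checks miss?

We might first suspect the missing glycan. A sugar chain at the V3 stem could damp loop motion, and every replicate shares its absence. To reverse our ranking, though, it would have to restrain the +7 loop much more than the +3 loop. Both have the site, and it faces outward, away from the core contacts we are comparing. Its omission probably affects amplitudes more than their order, although it limits extrapolation to native envelope.

Further back, we reach the starting models. Replicates could all remain near one modelled V3 pose, since large loop rearrangements can take much longer than 30 ns. But side-chain contacts break and loops sway within nanoseconds, and we are assuming that charge loosens those contacts. Limited sampling is therefore more likely to blur the difference than invert it. We can compare the 10–20 and 20–30 ns windows for continuing drift.

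So, after aligning on the core without V3, we should expect higher backbone RMSF across V3 in the +7 model, most clearly in the stem and tip, with less difference at the disulfide-anchored base. Both profiles should have low, largely overlapping values in core helices and strands, with peaks at exposed loops. Smaller differences may appear in neighbouring loops that lose V3 contacts, but we should not expect the whole domain to become more mobile.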